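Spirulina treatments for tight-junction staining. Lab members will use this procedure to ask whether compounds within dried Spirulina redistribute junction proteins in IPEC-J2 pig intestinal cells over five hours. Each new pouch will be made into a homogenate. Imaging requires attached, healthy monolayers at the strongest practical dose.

1. Before homogenising, wash half your suspension twice in isotonic medium at low speed, then restore its volume. Washing lifts IPEC-J2 tolerance of Spirulina roughly 10- to 1,000-fold at this duration, a range that dilution alone forfeits.
2. Extract both halves identically and titrate for five hours beside washes and medium, since pouches might differ.
3. Compare at equal blank-corrected protein to exclude lost material.
4. Choose washed extract if its advantage and junction activity remain. Some toxicity persists, so dose at half its limit and confirm healthy monolayers.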